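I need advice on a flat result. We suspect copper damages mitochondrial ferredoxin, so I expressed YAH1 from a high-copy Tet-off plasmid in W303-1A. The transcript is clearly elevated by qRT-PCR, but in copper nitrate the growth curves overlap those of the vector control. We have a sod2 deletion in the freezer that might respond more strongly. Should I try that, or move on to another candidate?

The usual response is to drop the candidate or reach for a much sicker strain, but either can hide a true target. W303 has working Hap1, a regulator of respiratory genes, and may already have ferredoxin capacity to spare. Without SOD2, extra ferredoxin makes copper sensitivity worse, probably because its labile clusters release iron. Removing methionine sulfoxide reductases also eliminates the benefit.

You need a mild handicap, which Hap1-defective BY4741 provides. Move both plasmids into it and use supplemented yeast nitrogen base with 2% glucose and no doxycycline. Titrate copper nitrate, trying 0.6–1.1 mM, until vector cells grow slowly but steadily. Dilute exponential cultures to OD600 0.1 and follow them at 30°C, with and without copper, in at least three independent experiments. Compare rates as ln(2)/doubling time.

Then restore HAP1 to check the background dependence yourself, because it is thinly documented. Keep the candidate even if protection vanishes. For an answer in W303 itself, ask whether a weakened yah1 allele sensitizes cells to a dose the parent barely notices.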